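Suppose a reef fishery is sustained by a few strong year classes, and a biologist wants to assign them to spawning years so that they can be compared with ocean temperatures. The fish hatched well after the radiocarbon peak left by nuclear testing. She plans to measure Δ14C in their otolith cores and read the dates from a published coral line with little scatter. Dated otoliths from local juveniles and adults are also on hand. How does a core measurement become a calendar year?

An otolith core stores carbon from a fish's first months, while a coral stores carbon from its own surroundings. Write the declining coral line as R(t) = a − bt, with b positive. Let local fish record F(t) = R(t) − d.

A core formed at time t contains a − bt − d. Matching it to the coral gives a date T satisfying a − bT = a − bt − d, so T = t + d/b. Therefore, estimated age − true age = −d/b.

The coral's scatter appears nowhere in this result, and adding cores does not shrink it. Tightly fitting corals can lie above a region's fish. Supposing d is 5‰ and b is 2.5‰ per year, every cohort would be paired with temperatures from two years too late.

Finding d requires material whose date is already known. She should assay 8 to 10 age-0 otoliths and adult edges across the birth period, dated at mid-formation, and average coral minus otolith. Dividing that mean and its confidence limits by b gives the dating error.

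She should accept the coral if this is within about a year and has no trend, and otherwise try a local known-age line before assigning cohorts.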